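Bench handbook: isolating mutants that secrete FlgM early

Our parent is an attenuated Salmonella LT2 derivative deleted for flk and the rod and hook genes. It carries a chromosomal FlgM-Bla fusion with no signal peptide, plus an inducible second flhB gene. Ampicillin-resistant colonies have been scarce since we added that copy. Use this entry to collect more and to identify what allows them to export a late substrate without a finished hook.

Suspect secY and fliQ first. A search limited to switch regulators and ruler targets misses both.

1. Grow at least ten independent cultures and plate about a billion cells from each, keeping the extra flhB induced. Mutants are rare, and colonies from one culture may be siblings. Start with bile-salt agar containing 15 µg/mL ampicillin, calibrated against the parent.
2. Replica-plate to remove background growth. Save large and small colonies, since picking by size can bias the collection.
3. Delete fliP in every isolate and retest. This step matters most, because ampicillin rewards any route to the periplasm. Roughly half may stay resistant. In those, sequence secY, whose prl alleles let Sec export proteins without signal peptides. Also check for deletions joining the upstream flgA signal peptide to the reporter. An intact reporter does not establish flagellar export.
4. For quick sorting, test linkage to markers near secY, flhBAE and fliE–fliR. Linkage to the last region calls for sequencing the pore genes fliQ, fliP and fliR.
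5. In isolates that needed fliP, delete fliK and separately restore flk. Either should stop late export in a pore mutant, whereas mutants missing FlhB's cleaved domain do not need FliK. Do not read FliK dependence as evidence of a longer structure. An impaired pore probably delays FliK enough to trigger switching, though this delay is inferred.
6. Measure ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in a rodless background. Most pore mutants export these early substrates poorly, but a normal value does not exclude one.
7. If an allele recurs independently, test whether it is recessive. If so, supply that wild-type gene too and reselect. Covering fliQ can uncover fliP, fliR and fliK alleles.

The expected proportions rest on limited evidence, so keep your own tally. Other parents may behave differently: intact Flk may raise the Sec share, and retained rod genes allow rod mutants.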